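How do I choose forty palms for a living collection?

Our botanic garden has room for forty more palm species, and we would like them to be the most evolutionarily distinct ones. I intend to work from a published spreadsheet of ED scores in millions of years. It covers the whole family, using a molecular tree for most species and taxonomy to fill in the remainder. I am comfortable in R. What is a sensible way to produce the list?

Split the spreadsheet into tree-derived and imputed scores, and recalculate before any imputed score wins or loses a palm its place. A simple sort treats the two kinds as equivalent. Scores from incomplete trees can hold up, as they do in turtles and crocodilians, but imputation methods have different biases.

For species missing at random from amphibian, mammal and squamate trees, expect genus or family means to run about 40% high, and sharing out relatives' ED to run roughly a third to a half low. A hybrid can be right on average and still miss individual species. Results differ between labs, and real gaps need not be random, so treat this as a risk to check in palms.

1. Mark every filled-in score and find out how it was produced. Include those well below fortieth place, since an underestimate could hide a deserving species.
2. Obtain or build a set of dated trees containing every accepted palm, based on the best-sampled phylogeny. PASTIS with MrBayes is one way to add unsequenced species, though their positions remain estimates.
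3. On each tree, calculate fair-proportion ED = Σ(L/n) along the path from root to tip. L is a branch's length and n is the number of species descending from it. Rank by each species' median across trees.
4. Compare published and new values separately for the two groups, looking especially at palms sequenced since publication. If only the imputed scores move, reassess those species. If the others move too, examine dating, sampling and taxonomy.

If recalculation is out of reach, look for independent divergence dates. ED is at least the terminal branch length, so a palm qualifies if its reliably dated split from its closest living relative is older than your cutoff ED. A young split alone cannot rule it out. List undecided palms as unresolved, and start planting those whose places are secure.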